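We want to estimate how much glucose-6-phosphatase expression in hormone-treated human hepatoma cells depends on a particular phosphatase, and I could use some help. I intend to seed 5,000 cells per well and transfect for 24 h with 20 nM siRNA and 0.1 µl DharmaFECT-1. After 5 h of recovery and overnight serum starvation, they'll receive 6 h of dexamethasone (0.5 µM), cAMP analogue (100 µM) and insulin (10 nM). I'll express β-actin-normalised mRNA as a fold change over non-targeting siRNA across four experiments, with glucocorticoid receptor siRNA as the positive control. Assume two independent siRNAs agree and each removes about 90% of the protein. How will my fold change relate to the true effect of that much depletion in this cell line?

Transfection could alter hormone responsiveness, but your non-targeting cells receive the same lipid, RNA dose and timing, so a general effect largely cancels in the ratio. To mislead you, it would have to flatten the response or change its dependence on this phosphatase. That is unlikely with these modest doses followed by recovery, and reduced expression after glucocorticoid receptor knockdown will confirm that the cells still respond. Agreement between two siRNAs also makes off-target effects unlikely. Your fold change should therefore closely estimate the true effect of about 90% depletion under this hormone treatment, within the scatter of four experiments. A value of 0.5 would mean that depletion roughly halves glucose-6-phosphatase mRNA.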